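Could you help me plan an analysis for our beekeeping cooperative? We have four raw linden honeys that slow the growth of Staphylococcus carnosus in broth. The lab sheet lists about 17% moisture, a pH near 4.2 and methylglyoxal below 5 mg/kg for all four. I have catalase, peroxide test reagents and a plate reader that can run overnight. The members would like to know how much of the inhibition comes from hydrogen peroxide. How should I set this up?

Compare each honey with and without catalase, and use simple subtraction. That approach can mislead in honeys rich in methylglyoxal (MGO), such as manuka, because catalase can also weaken inhibition by MGO itself. Those honeys need matched MGO controls. Yours contain under 5 mg/kg before dilution, so there is no meaningful MGO inhibition to relieve, and you can leave those controls out.

1. Prepare each honey in broth at 1, 2, 4, 8, 16 and 32% w/v, in replicate, with and without catalase. Use the least enzyme that clears a peroxide spike added to the honey.

2. Include untreated broth, catalase-only broth, sugar-only dilutions and uninoculated blanks. The sugar wells show how much inhibition the syrup causes by itself.

3. Inoculate at about 1,000 cells/mL and record optical density for 24 hours. A delayed culture can finish at normal density, so keep the whole curve.

4. Interpolate the time at which each well reaches 10% of the untreated maximum blank-corrected density. Subtract the time for broth with the same catalase treatment to obtain the delay, D. Report wells that never cross as over 24 hours, and leave them out of the subtraction.

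5. At each concentration with a measurable delay, calculate P = D(honey) − D(honey + catalase). Report P/D(honey) as the peroxide share, with its replicate error. Add intermediate doses if few wells are usable.

6. Low-MGO honeys may give either normal growth or none, with little delay. If yours do, compare minimum inhibitory concentrations instead. A higher value with catalase indicates a peroxide contribution.

7. Use your reagents to confirm that the diluted honeys produce peroxide.

Call whatever inhibition survives catalase non-peroxide activity. Some may remain at high concentrations even with so little MGO, so compare it with the sugar wells before interpreting it further.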